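Dear student,

A marker is only known to be specific among the cells that somebody examined. One mouse line used to delete genes in brown fat also acts in a few cells of the choroid plexus, a small structure in the brain. Routine tests of likely organs miss this because they never sample it.

Similarly, an antibody used to purify astrocytes brings along cells of the myelin-forming lineage from young mouse forebrain, probably through a shared surface protein. Their RNA can then be credited to astrocytes. In each case, the label covers more than its name implies. Now consider your plan.

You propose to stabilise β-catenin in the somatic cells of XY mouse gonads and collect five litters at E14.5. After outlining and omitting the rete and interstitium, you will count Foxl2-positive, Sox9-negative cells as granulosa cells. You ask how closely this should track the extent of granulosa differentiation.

Your definition comes from normal gonads, and an altered tissue may contain other cells that meet it. Foxl2 is your equivalent of the antibody, and I suspect it will make differentiation look too extensive. In XY Znrf3 mutants, which also have raised WNT signalling, the extra cells are expanded, feminised supporting-like cells that seem to spread past the rete. Your model may differ, particularly if reversal is complete.

Please co-stain Pax8 and survey both poles as well as the centre and mesonephric border. Accept any signal above negative-control background, because the Foxl2-rich supporting-like cells are the dimmest, and tabulate double-positive cells separately. No known marker divides these types cleanly, so call the remainder candidates until single-cell transcriptomes, clustered with matched XX and XY controls, confirm the proportions.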